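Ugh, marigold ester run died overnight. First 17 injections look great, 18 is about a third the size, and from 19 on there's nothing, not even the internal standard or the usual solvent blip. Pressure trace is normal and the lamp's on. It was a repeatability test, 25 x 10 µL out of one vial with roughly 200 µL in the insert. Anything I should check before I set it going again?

It almost certainly ran out of sample. Seventeen injections used 170 µL, the eighteenth got the last few microliters the needle could reach, and the rest drew air. That explains why the internal standard and solvent blip vanished together while pressure stayed normal. Your 25 injections needed 250 µL plus the 25 µL or so left out of reach.

Before you restart:

1. Look at the insert. If it's empty or has only a drop in the tip, you have your answer.

2. Purge the injector and run a couple of blanks to clear any air from the needle and loop. Those few small air injections are very unlikely to have harmed the column.

3. Put about 1 mL in a standard amber 2 mL vial. If extract is scarce, use 350 µL in a 400 µL insert, and check whether your injection mode draws extra each time. Pool and mix first if you need to combine extracts.

4. Fit a fresh septum, since volatile solvent escapes after repeated punctures and makes areas creep upward. The ratio to your internal standard should correct for that.

5. Watch the first injection and check that the internal standard area matches the earlier good runs before you leave.

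If there's still plenty of liquid in the insert, check for a bubble trapped in its tip and confirm the needle depth, then inject a standard from a full vial. Normal peaks put the problem in the old vial, while another blank trace points to a blocked needle or a syringe fault.

You may not need to rerun at all. The first 17 injections are valid, and that's well beyond the five or six usually used for injection repeatability. Unless your protocol specifies 25, calculate the CV from those and record that 18 onward were excluded because the sample ran out.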